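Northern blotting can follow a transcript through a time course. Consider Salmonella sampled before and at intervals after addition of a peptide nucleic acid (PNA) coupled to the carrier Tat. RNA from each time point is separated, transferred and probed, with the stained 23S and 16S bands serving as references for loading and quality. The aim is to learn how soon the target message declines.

Reference bands are useful only if preparation affects every lane alike. Hot formamide extraction can break this rule once cells have received Tat-PNA, giving both large rRNAs a pronounced change in apparent size that persists through column cleanup. Since the pretreatment lane looks normal, the change resembles a response to treatment. Mild enzymatic lysis avoids it without any change of column.

Collect each time point into RNAprotect Bacteria and pellet the cells. Digest for 5 minutes at room temperature with lysozyme at 0.5 mg/mL in TE (pH 8.0). Mix in 3.5 volumes of RLT, adjust to 60% ethanol, and bind to miRNeasy columns. Standard cleanup at 35% ethanol tends to lose RNAs of 100–200 nucleotides.

Before blotting, verify that rRNA from cells given each complete conjugate, including the scrambled control, migrates with untreated rRNA. Free Tat and conjugates of KFF or RXR are poor substitutes, as they can appear unaffected. Little is known beyond 15 minutes at 10 μM in dilute cultures, so include your earliest and latest exposures.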